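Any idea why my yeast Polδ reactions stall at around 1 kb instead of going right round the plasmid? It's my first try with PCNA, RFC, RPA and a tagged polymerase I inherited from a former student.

My first bet is poor PCNA loading, leaving Polδ to work distributively. Compare reactions with and without PCNA at 2, 10 and 30 minutes on an alkaline gel.

1. If PCNA makes no difference, use fresh RFC and 1 mM ATP, and preload for five minutes at 30°C.
2. If PCNA helps but discrete bands persist, suspect hairpins. Titrate RPA around one trimer per 20 to 30 nucleotides.
3. If products keep creeping upward, add more polymerase and keep salt below about 100 mM. Check the inherited prep for Pol3, Pol31 and Pol32, since losing Pol32 reduces processivity, and borrow a proven prep if possible.

This assumes a primed single-stranded circle. On a nicked duplex plasmid, stalling is expected because Polδ displaces strands poorly, so switch templates or add Pif1.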